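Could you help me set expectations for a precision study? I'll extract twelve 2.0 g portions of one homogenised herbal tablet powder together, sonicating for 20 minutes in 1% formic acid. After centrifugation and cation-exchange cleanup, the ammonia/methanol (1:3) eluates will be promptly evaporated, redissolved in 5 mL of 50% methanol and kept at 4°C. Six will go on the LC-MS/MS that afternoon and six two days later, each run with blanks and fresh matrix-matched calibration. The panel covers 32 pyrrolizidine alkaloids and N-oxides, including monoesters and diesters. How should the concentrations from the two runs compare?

All twelve portions share one extraction, so I'm looking for what could change during two days in a vial, or between instrument runs.

My first thought is chemical change. The esters can hydrolyse or react with methanol, and N-oxides can be reduced to their parent bases. Ester cleavage is favoured by alkali, though, and the ammonia is removed promptly, with both sets receiving the same exposure. What remains is a cleaned, roughly neutral extract at 4°C in 50% methanol, with little opportunity for enzyme or microbial activity and no added reductant. To stand out from ordinary LC-MS/MS scatter, conversion would need to reach roughly 10% in 48 hours. I'd expect a few percent at most, including for diesters and N-oxides. Well-capped vials should likewise lose negligible solvent.

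I also wonder about instrument response, which could easily shift by tens of percent between days. Fresh matrix-matched calibration absorbs that shift, leaving mainly the error in preparing and fitting each curve, probably a few percent.

I'd therefore expect the two runs to give essentially the same concentrations, with no systematic fall in N-oxides or rise in free bases. As rough estimates, means should agree within 5–10% for well-quantified analytes, with within-run RSDs of about 3–10%, widening to 15–20% near the quantification limit. I'd describe the result as repeatability plus between-run measurement precision, including two days of extract storage. Full intermediate precision would also need extractions on separate days.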